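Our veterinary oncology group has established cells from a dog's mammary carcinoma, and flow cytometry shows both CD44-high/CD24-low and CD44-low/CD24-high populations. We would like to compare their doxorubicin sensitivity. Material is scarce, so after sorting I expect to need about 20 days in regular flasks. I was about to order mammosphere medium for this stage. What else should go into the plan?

Choose the expansion medium with a small pilot before committing your stock. In transformed human mammary cells, attachment in mammosphere medium lets the stem-like fraction produce epithelial CD44-low/CD24-high cells inside two weeks, while the non-stem fraction perishes. Supplemented serum medium can maintain both for around a month. Support for this is narrow, other laboratories' findings are inconsistent, and canine cells need their own check.

1. Sort each population to better than 99.5% purity.
2. Divide each between adherent wells of mammosphere medium and of DMEM:F12 (1:1) plus 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. The latter is my first choice.
3. After 14 days, assess viability, morphology and CD44/CD24, using unsorted cells to place gates.
4. Expand both in one medium that keeps them alive and distinct, splitting as their growth requires.
5. Restain weekly and when adding doxorubicin.

Rapid growth alone is no reassurance, because a stem-like culture can expand well while becoming mixed.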